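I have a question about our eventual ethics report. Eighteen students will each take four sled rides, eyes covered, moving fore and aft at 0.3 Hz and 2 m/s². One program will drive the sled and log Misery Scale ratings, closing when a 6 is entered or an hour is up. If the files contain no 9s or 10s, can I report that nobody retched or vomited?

Notice that the same event ends both the exposure and the observation. Any record cut off at a threshold will omit what follows, so it seems to confirm that the threshold held. Your program closes at mild nausea, and a student who vomits twenty seconds later leaves the same file as one who recovers. You could report zero cases after having several.

With this motion, a 6 leaves no trustworthy interval before vomiting. For unknown reasons, something like a quarter of repeat riders retch or vomit within half a minute of it, though that fraction is uncertain.

Keep logging through recovery, ask for changes to be called out at once, and tally cases per person and per ride. Then either stop at 5 or higher, which may help but is untested, or keep 6 and arrange consent and cleaning for vomiting on up to one ride in four.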